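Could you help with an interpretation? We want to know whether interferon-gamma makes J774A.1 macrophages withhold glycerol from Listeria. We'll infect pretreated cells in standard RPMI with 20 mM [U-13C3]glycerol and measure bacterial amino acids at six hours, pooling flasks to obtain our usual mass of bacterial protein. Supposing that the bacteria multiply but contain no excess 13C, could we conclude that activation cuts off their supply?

Activated cells may yield fewer bacteria, but your pooling answers that worry.

The harder problem is that your tracer needs the host to admit it while the host's staple is freely available. A staple can keep other nutrients from being taken in, and a treatment can't be shown to close a route that is already shut. Your RPMI supplies 11 mM glucose, so I'd expect the same blank without interferon. You would be crediting the cytokine with an effect of the medium.

Even healthy J774A.1 cultures with just 2.5 mM glucose can show no glycerol label in either partner, probably because uptake is inhibited. Keep glucose for growth and pretreatment, then wash at infection and change to glucose-free RPMI with 20 mM labelled glycerol and 2 mM glutamine. Limit this to about six hours, check viability against glucose-fed cells, and interpret the interferon flasks only once untreated ones show label in both host and bacteria.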